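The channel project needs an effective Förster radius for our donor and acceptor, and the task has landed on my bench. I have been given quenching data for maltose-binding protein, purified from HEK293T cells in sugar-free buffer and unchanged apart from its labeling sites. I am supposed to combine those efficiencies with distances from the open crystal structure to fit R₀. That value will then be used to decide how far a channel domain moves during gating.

Most people would enter the open distances and start fitting. However, this MBP may be closed, because a ligand from the cells seems to stay bound through extensive purification. I would then pass a wrong R₀ into every channel distance. The evidence for this is limited, so I will first see whether maltose changes the signal fully. If it does not, I will remake the standard with the weakened W340A pocket, using buffer for open and 10 mM maltose for closed, since its Kd is about 280 µM. I will fit R₀ once it switches saturably by the expected amount.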